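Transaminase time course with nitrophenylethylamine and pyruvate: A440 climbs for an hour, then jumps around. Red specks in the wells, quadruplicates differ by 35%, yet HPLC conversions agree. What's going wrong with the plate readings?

Your plate reader is almost certainly seeing precipitate. The aldehyde formed from nitrophenylethylamine reacts with remaining donor to give a poorly soluble red product. Once that aggregates, specks scatter light and drift in and out of the beam, so A440 stops tracking concentration. The matching HPLC conversions say the reactions themselves are fine.

To confirm, read a plate, shake it and read again. Large changes within individual wells point to particles. Check for bubbles and condensation while you're there, since either adds noise.

If you need rates, fit only the smooth early portion, which may rescue your existing data. Next time, use three to five times less enzyme, read every minute or two, and check that the slope scales with enzyme concentration. Include no-enzyme and no-pyruvate blanks.

For a full time course, seal with clear adhesive PCR film and shake the plate upside down, so the pigment collects on the adhesive as a transparent layer. Turn it upright for each reading, keeping the same film on throughout, and average several positions per well. Calibrate with fully reacted pyruvate standards, up to 1 mM in 200 µL.

Alternatively, stop separate wells and dissolve the solid before reading. Try three volumes of DMSO on a 50 µL reaction, mix thoroughly, and check that the specks disappear and the color holds. Treat the whole well, because aliquots sample solids unevenly, and calibrate against your HPLC values. Simply spinning out the specks would discard your signal.

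If replicates still disagree, use the color to spot active enzymes and HPLC to measure conversion.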